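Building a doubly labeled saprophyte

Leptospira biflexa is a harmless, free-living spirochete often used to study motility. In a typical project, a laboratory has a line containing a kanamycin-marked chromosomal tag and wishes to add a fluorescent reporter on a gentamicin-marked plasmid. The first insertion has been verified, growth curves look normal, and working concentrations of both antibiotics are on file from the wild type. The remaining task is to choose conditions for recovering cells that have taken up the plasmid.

Choose the gentamicin dose by testing the tagged parent. Wild-type values can mislead because a resident marker may partly protect against a second drug. In Borrelia burgdorferi, the PflgB-aphI kanamycin cassette can increase the gentamicin minimum inhibitory concentration (MIC) from about 20 to 80 µg/mL. Untransformed cells then grow at the customary 40, and selection requires at least 80. Neither those numbers nor the effect itself can be assumed for another species, so measure as follows.

First, grow the actual parent, an unmarked control, and a strain carrying the incoming marker. The parent sets the lower limit for selection, the resistant strain sets the upper limit, and the unmarked strain reveals any shift.

Second, prepare twofold gentamicin dilutions extending below and well above the usual dose, in at least duplicate, with drug-free wells to confirm growth. Combine 100 µL of double-strength drug with 100 µL of culture, using the same density for every strain.

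Third, incubate and score. For Borrelia, the added culture contains 20,000 cells/mL, and incubation lasts at least four days at 34°C in 5% CO2. For L. biflexa, use its normal medium and growth conditions, and wait until the drug-free wells have clearly grown. Examine at least five dark-field views per well, treating any motile cell as growth.

Fourth, read again several days later to catch slow outgrowth. Borrelia medium changes from red toward yellow, but a medium without an indicator calls for repeat microscopy. The MIC is the lowest concentration negative at both readings.

Fifth, pick a dose at or above the parent's MIC and comfortably below the resistant strain's, leaving kanamycin unchanged. Twice the parental MIC is a reasonable, unvalidated starting point. Recheck it on plates if selection will use them.

Finally, keep a no-DNA control at the full selection density for the whole incubation, and confirm the reporter by PCR.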